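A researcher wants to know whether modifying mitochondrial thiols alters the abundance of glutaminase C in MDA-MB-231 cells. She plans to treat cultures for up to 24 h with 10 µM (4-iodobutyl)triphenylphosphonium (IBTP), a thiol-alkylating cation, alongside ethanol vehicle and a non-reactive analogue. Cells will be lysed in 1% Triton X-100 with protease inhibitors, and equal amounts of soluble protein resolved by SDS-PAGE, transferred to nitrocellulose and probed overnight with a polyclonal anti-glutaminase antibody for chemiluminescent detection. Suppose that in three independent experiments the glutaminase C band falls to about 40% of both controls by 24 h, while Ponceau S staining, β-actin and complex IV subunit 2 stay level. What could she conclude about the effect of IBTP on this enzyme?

The fall is reproducible across three experiments and is seen against both controls. The non-reactive analogue accounts for accumulation of a lipophilic cation in mitochondria, so the effect can be attributed to IBTP's alkylating group. Level Ponceau S and β-actin signals exclude unequal loading or transfer, while unchanged complex IV subunit 2 argues against a general loss of mitochondria.

Because IBTP attaches covalently to proteins, could it be hiding glutaminase C from the antibody? The adducts would survive SDS-PAGE, but they form mainly on cysteines, and a polyclonal antibody normally recognises several epitopes on the denatured protein. To remove 60% of the signal, modification would have to affect most of the enzyme molecules and block most of the antibody binding on each. Even an antibody raised against a short peptide would need a heavily modified cysteine within or beside its main epitope. Nothing here suggests that, so masking is an unlikely explanation for so large a fall, and the band can reasonably be read as a measure of protein amount.

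She can conclude that 10 µM IBTP lowers glutaminase C in the soluble extract of MDA-MB-231 cells by about 60% within 24 hours. The effect depends on the compound's thiol reactivity and is selective relative to the other proteins examined, supporting the idea that mitochondrial thiol modification alters this enzyme's abundance.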